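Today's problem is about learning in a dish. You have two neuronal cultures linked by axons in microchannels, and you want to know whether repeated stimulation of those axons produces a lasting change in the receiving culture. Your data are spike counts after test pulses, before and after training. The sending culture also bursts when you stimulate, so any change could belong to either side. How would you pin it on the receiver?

Your conclusion about plasticity depends on the training actually arriving. Quiet the sender with tetrodotoxin and you may disable the channel axons too, even against a protective flow. Most responses disappear, spontaneous firing carries on, and you wrongly announce that the receiver cannot learn.

Instead, give the sender CPP and CNQX, fifty micromolar apiece. Its excitatory synapses stop working, but its axons still fire. Hold the receiver's medium two millimeters higher. Experience with this is limited, so before training, check that test pulses have stopped recruiting the sender and still drive the receiver about as strongly as before.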